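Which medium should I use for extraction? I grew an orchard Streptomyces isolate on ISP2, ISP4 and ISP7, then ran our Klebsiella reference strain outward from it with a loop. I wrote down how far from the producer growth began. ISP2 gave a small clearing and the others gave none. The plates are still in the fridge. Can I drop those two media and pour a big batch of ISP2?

An indicator can grow right against an active producer while being suppressed farther along the line, so your measurements cannot yet eliminate either medium. This is called the Eagle effect, and Klebsiella against Streptomyces on ISP7 is the combination to watch. Evidence is limited, and nobody knows how common it is elsewhere.

Look at the full length of your stored streaks today. Unfortunately, a loop runs out of cells as it travels, so a sparse outer stretch will be ambiguous.

To settle it, repeat with a fresh 0.5 McFarland suspension, swabbed evenly in long lines about 2 cm apart, with both ends marked. Give each medium replicate producer-free plates of equal age, which must grow uniformly. Against those, map every bare or unusually thin stretch from the producer's edge. Subtract start from end, and add up bare and thin lengths separately.

Swab some lines toward the producer, too. True inhibition stays at a similar distance, while depletion follows your stroke. Keep any medium with reproducible inhibition anywhere, and test serial dilutions of a small extract before scaling up, since a distant zone does not establish potency.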